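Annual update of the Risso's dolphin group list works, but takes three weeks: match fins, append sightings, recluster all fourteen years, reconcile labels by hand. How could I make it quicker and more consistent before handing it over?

Stop reclustering all fourteen years, and assign each year's animals to the existing groups instead. That should remove most of the hand reconciliation.

- Freeze the current list with permanent group IDs, and keep sightings in one table with dated memberships.
- Rank fin matches with finFindR or similar, then confirm by eye, using body scars too.
- Script assignment using associations from the last three years or so. Start by requiring five sighting days and a clearly best group, leaving other animals provisional.
- Recluster every few years to catch splits and mergers, carrying labels over automatically by greatest membership overlap.

If matching takes most of the three weeks, start there. Before handing over, have your successor redo last year from your written instructions, since any disagreements will expose the unwritten rules.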